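"Both strains killed every fly, so the deleted gene does nothing." This reading overlooks that mildly weakened bacteria can match a highly lethal parent, probably because they still swamp the fly's defenses. Doses allowing a few survivors can separate them. Any outcome near its limit can hide differences.

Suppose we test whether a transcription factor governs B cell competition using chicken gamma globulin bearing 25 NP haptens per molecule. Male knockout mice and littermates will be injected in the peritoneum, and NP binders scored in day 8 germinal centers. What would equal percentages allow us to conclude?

| Part | Flies | Mice |
|---|---|---|
| Powerful input | Lethal dose | Dense hapten |
| Capped outcome | Mortality | NP's share |
| Overlooked change | Mild weakening | Stronger dominance |

Equal percentages could wrongly clear the gene. On ovalbumin, about 17 or more NP groups crowd out carrier-specific cells enough to conceal a competition phenotype. On this larger carrier, the same problem is only suspected.

To find out, titrate density downward in wild-type mice, staining for both NP and carrier binders. Ovalbumin's targets of about 3 and 9 are only starting points. Choose two conjugates where the populations coexist but swap rank, and compare genotypes by the dominant-to-subdominant ratio. If the gene limits dominance, knockouts should have a higher ratio with each.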